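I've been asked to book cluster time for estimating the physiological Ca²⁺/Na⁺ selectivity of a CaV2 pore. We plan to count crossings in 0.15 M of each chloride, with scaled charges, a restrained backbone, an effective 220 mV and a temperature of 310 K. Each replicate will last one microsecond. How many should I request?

The number depends on how often the rarer ion crosses, and that depends on how hard we push. We would be measuring a competition under a strong drive, then quoting it for a gentle one. A drive large enough to rival the barriers can help the disfavoured competitor disproportionately, so the events come faster but in different proportions.

Here the disfavoured competitor is Na⁺, which has to get past Ca²⁺ lodged in the filter. In simulated CaV1, a preference of tens to one at 100 mV all but vanishes at 200 mV, probably because the field loosens that block or eases the way around it. I don't know the threshold for CaV2, but I suspect that 220 mV would understate its selectivity. Plentiful Na⁺ crossings would also persuade me to book far too little time.

So I'll budget for an effective 100 mV, calculated as charge-scaling factor times input field times box height. Borrowing CaV1 rates, I can expect about four Ca²⁺ crossings per microsecond and one Na⁺ crossing per ten microseconds. Forty replicates would then leave the ratio uncertain about threefold either way. I'll request a hundred, aiming for roughly ten Na⁺ events, and revise after the first batch. A few runs at 220 mV should show whether this pore loses its preference too, but I'll report them separately, with counting intervals for both voltages.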